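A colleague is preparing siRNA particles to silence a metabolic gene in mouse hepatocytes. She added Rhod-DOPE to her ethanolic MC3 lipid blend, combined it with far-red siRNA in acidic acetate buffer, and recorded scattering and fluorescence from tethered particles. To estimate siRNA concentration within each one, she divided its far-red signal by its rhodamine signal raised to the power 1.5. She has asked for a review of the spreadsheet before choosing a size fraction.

The detail that matters is that an anionic dye was already present when acid made MC3 cationic. It can then be captured inside along with the RNA, so its brightness should be expected to follow volume.

Her power of 1.5 converts area into volume. Applied to a signal already proportional to r³, it gives r^4.5. Equally loaded particles would then appear nearly three times more dilute at twice the radius, wrongly favouring the smallest fraction.

She should obtain radii from scattering across 0–30% iodixanol, calibrated with silica beads and fitted with a Rayleigh–Gans–Debye model. After correcting for any evanescent decay and setting empty particles aside, she should fit log rhodamine against log radius. If the slope is near 3, the plain siRNA/rhodamine ratio already measures relative concentration, and uniform loading will make it nearly independent of size.

This expectation comes from MC3 particles carrying mRNA, and the mechanism is inferred, so her siRNA version needs that check. A labelled PEG-lipid batch, which should give a slope near 2, supplies the area control.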